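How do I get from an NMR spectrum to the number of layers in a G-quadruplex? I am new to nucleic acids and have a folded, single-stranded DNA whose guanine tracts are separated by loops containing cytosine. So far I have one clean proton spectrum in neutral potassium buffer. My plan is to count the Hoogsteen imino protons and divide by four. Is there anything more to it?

Best answer: Yes, you should repeat the count at several pH values. Cytosines can pair on top of an outer quartet, and their gain and loss of protons can broaden that entire layer's iminos beyond detection near neutrality. Four layers then read as three, and chilling may not stop the motion.

Adjust the same folded sample across roughly pH 4.5–9.4, with several points below 6, and never reanneal. Divide the fullest imino area by four times a one-proton area. Not every fold does this, and some refold, so check that the aromatic pattern survives.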